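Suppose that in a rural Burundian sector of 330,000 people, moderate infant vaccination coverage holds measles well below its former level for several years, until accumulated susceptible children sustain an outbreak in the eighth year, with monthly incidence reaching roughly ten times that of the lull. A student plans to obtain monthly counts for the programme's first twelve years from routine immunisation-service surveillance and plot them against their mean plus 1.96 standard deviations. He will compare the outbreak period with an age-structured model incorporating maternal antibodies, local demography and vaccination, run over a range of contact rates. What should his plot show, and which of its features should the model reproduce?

Vaccination initially adds to the immunity that older children already have from infection, so transmission falls sharply. With only moderate coverage, however, each birth cohort leaves some children unprotected. They escape infection during the lull and accumulate until each case can generate more than one new case.

Could including the outbreak in the mean and standard deviation raise the threshold enough to hide it? As a rough check, take lull incidence as 1 and six of the 144 months as 10. The mean is about 1.4 and the standard deviation 1.8, giving a threshold near 5. Even two early years at 5 would raise it only to about 6.5, well below the peak.

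The plot should therefore show an initial decline, several quiet years (the honeymoon period), and a roughly tenfold peak in year eight that clearly crosses the threshold, then subsides as susceptible children are depleted. At plausible contact rates, the model should reproduce the lull and the approximate timing and size of this post-honeymoon outbreak, with higher rates bringing it earlier, but it need not match individual months.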